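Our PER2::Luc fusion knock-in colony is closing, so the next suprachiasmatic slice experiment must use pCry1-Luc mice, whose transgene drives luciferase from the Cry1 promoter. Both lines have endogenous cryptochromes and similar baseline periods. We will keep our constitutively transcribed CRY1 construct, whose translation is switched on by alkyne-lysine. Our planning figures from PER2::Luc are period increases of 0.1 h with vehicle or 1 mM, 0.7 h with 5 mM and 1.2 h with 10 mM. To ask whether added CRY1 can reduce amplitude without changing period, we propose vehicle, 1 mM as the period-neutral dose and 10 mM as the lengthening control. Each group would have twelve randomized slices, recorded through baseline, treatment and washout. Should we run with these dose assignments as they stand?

The design depends on 1 mM supplying enough CRY1 to affect amplitude while leaving period unchanged. Randomization and vehicle account for handling and slice ageing, baseline recordings account for differences in brightness, and washout tests reversibility. None of these makes the dose period-neutral, a property established only in PER2::Luc.

Transferring that calibration requires the same CRY1 supply and the same clock sensitivity. The construct and amino acid are unchanged, so supply should be comparable. Both lines also retain endogenous cryptochromes, so both experiments add CRY1 to a working oscillator.

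Sensitivity is less secure. The pCry1-Luc transgene reports transcription while leaving PER2 native, whereas the knock-in attaches luciferase to PER2 itself. PER2 is a direct partner of CRY1, binding it through the C-terminal region, at the end that carries the fusion. The effect of extra CRY1 depends on the abundance and turnover of that partner, either of which the fusion could alter. The planning figures therefore describe a clock with a modified component at the very point being perturbed. Similar baseline periods do not settle the matter, because two oscillators can run at the same speed yet respond differently to added repressor.

The size and direction of any shift are unmeasured, but the margin is limited. Lengthening already exceeds vehicle by 0.6 h at 5 mM. If native PER2 makes the clock a few times more sensitive, 1 mM could lengthen period appreciably, leaving no period-neutral group. If it makes the clock less sensitive, 1 mM might do nothing. Twelve slices per group would measure either outcome precisely without answering the question.

The assignments should therefore not be fixed as they stand. First run a small titration in pCry1-Luc slices, using vehicle and about 0.1, 0.3, 1, 3 and 10 mM. Then run the three-group experiment with the highest dose whose period change stays within a predefined margin of vehicle, alongside a dose shown to lengthen period in this line.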